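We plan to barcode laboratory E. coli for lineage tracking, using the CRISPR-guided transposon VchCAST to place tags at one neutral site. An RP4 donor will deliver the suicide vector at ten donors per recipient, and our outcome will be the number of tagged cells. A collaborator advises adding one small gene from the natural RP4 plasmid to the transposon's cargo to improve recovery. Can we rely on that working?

**Expected effect.** Yes, the gain from this gene, trbK, is established for VchCAST in E. coli at ratios up to 10:1. Without the entry exclusion it provides, surplus donors severely deplete colony-forming recipients and can reduce the number tagged.

**Procedure.** We will express trbK constitutively from within the transposon, mate on LB agar (30°C, 5 hours), and counterselect donors.

**Analysis.** The primary endpoint will be tagged cells per mating, because the percentage tagged ignores lost recipients. Distinct barcodes will measure diversity. We will proceed with trbK and stay at or below ten donors per recipient.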